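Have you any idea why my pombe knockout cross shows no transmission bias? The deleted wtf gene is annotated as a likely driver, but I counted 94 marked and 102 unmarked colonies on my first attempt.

Most likely the gene doesn't drive in that background, either because another wtf gene supplies a matching antidote or because it isn't an active killer. The annotation is a prediction from sequence, and a suppressor shared by both parents would protect every spore. Your 48% marked has a 95% confidence interval of roughly 41 to 55%, so strong drive is unlikely in this cross as scored, although a weak bias could be hiding. Drive would show as a shortage of marked colonies.

First rule out counting cells that never went through a heterozygous meiosis. Surviving parental cells, or selfing by h90 parents, pull the ratio towards whatever you mixed. Use h+ and h− parents with two unlinked control markers, mate on SPA or malt extract for three days at 25°C, and treat with glusulase followed by 30% ethanol for about 30 minutes. Check microscopically that only spores remain. About half the progeny should be recombinant for the controls, and scoring just those removes parental carryover.

Next check the strains. Confirm both deletion junctions and loss of the coding sequence, and sequence the partner's allele to show that it is intact. Place primers in unique flanking DNA where possible, because wtf genes are similar enough that it is easy to delete or amplify the wrong one, and their content differs between isolates.

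The quickest biological test is to dissect 20 to 30 tetrads alongside a wild-type cross. Drive preferentially kills the marked spores, whereas four live spores segregating 2:2 mean there is no appreciable killing. Include a known driver if you have one.

If the spores live, Sanger sequence the gene's closest paralogs, especially antidote-only ones, in both actual parents. Gene conversion during routine crosses can turn a paralog into a suppressor, so the reference sequence or a shared background doesn't rule one out. Look for a close match to your gene, particularly in the last exon and repeat counts. Similarity alone isn't proof, so delete any suspect in both parents and repeat the cross.

Before calling the gene inactive, integrate it with its native promoters at a neutral site such as ade6 in a different isolate, such as S. kambucha, and cross it to an empty-vector integrant. Drive there points to suppression in your original strain. No drive in two or three backgrounds suggests that the gene isn't a functional killer.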